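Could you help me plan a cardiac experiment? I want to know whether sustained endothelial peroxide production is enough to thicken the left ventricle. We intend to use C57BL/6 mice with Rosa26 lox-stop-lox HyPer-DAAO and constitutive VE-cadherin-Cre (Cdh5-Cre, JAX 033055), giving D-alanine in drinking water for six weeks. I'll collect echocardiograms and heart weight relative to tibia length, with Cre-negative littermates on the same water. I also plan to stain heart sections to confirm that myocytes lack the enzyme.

Build the experiment around a second cross, using your existing allele with Tie2-Cre (JAX 008863). Your Cdh5-Cre switches the enzyme on in nearly every nodose and lumbar dorsal root ganglion (DRG) neuron in addition to endothelium. Nodose neurons supply the heart, so finding unlabeled myocytes won't make a cardiac phenotype endothelial.

Expect the choice of driver to change your answer. Activating this enzyme with Cdh5-Cre causes hypertrophy, together with ataxia and sensory ganglion degeneration. With Tie2-Cre, arteries express it, DRG neurons show no detectable expression, and neither hypertrophy nor ataxia develops.

1. **Start both colonies together.** Keep Cre-negative, allele-positive littermates from each, and match the groups for age and sex.

2. **Check the vessels.** Confirm that D-alanine activates the enzyme in vessels from both crosses. You need this to interpret a normal heart in the Tie2-Cre group.

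3. **Examine ganglia from untreated adults.** Stain DRG and nodose sections for the transgene, NeuN and CD31. Whether Tie2-Cre leaves nodose neurons alone is still unsettled, so look directly. Sympathetic stellate neurons show no detectable expression even with Cdh5-Cre, which makes them no substitute.

4. **Read the staining controls first.** Vessels should be positive and Cre-negative tissue should be blank. If the latter has signal, track down the leak or background. If Tie2-Cre truly labels nodose neurons, validate a different driver before assigning any shared cardiac effect to vessels.

5. **Treat and measure identically.** Use the same water, duration and echocardiography settings, and compare each cross with its own littermates.

A cardiac change seen with both drivers supports an endothelial source, provided Tie2-Cre spares the relevant neurons. Mention in that case that both can also target blood cells. Thickening seen only with Cdh5-Cre implicates neurons, even though endothelium may contribute. If you get that expected split, withhold the claim that endothelial peroxide is sufficient and direct your follow-up at the heart's sensory supply.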